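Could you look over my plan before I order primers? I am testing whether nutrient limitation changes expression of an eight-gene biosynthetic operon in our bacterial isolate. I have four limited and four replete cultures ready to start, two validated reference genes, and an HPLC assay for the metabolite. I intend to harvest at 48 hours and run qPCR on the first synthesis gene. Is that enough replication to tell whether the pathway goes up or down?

Your replication is reasonable, but order primers inside all eight genes. Members of an operon can move in opposite directions under stress, possibly through internal promoters, early termination or unequal RNA decay. Extra replicates would only sharpen your estimate for the first gene. How often genes diverge is poorly known, so check yours.

1. Label each gene by role.
2. Sample daily at the same hour through limitation and refeeding. Measure metabolite per cell and a stress indicator alongside, allowing about a day's lag.
3. For each gene, calculate ΔCq as target Cq minus mean reference Cq. Plot replete minus limited ΔCq, the log2 fold change, over time with confidence intervals.
4. Fit ΔCq against gene, treatment, time and their interactions, with culture and RNA sample as random effects. Interactions containing both gene and treatment indicate disagreement.
5. Confirm surprises with a second amplicon.

Say that the pathway moved only if the genes agree. Otherwise, report each and note which follow the metabolite. Claiming no effect requires all eight intervals to exclude a meaningful change.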